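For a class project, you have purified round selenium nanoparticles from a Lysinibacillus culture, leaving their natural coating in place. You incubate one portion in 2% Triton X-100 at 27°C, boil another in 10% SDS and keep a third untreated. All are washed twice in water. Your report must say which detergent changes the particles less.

Measure coating composition and clumping separately, against the untreated portion.

1. What should you record? Record lipid, protein and carbohydrate per dry milligram, then diameter and polydispersity, confirming clusters by electron microscopy.
2. Why not simply choose the milder Triton? It leaves more of the lipid-rich coating but can produce more aggregation.
3. Will SDS preserve size? It may, or diameter may rise stepwise with coating loss, even for the same strain. The reason is unknown and laboratories report mixed outcomes, so test both detergents yourself.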